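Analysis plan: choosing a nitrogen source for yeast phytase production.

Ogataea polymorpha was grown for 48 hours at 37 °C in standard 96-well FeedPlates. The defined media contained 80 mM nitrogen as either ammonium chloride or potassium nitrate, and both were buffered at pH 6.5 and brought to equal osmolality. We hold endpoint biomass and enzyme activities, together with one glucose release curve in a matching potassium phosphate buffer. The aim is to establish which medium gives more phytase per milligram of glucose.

Each medium needs its own glucose denominator. In the standard matrix, ammonium cuts measurable delivery roughly in half at concentrations from about 20 mM upward, whereas potassium nitrate does not reduce it. The shared buffer curve would therefore credit the ammonium cultures with about twice their actual feed, and a difference in carbon supply could pass for an advantage of nitrate. Equal pH and osmolality do not prevent this.

1. We will load fresh plates of the same type with each complete medium, uninoculated, using the culture volume, temperature and shaking speed.

2. At 4, 8, 16, 24, 36 and 48 hours, we will assay glucose in three previously unsampled wells per medium. Volumes will be corrected for evaporation by weighing.

3. For each medium, we will regress glucose mass on time as m = v × t + m0. The slope v is the feed rate, and m0 allows for the opening burst. Saturating points will be excluded, which in ammonium medium means those above about 13 mg. If either curve bends before harvest, its measured 48-hour mass will serve as the total.

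4. We will compare the fitted lines with additional wells kept out of the regression, looking for agreement within the well-to-well tolerance of about 10%.

5. In repeat cultures, we will verify that residual glucose approaches zero and oxygen transfer settles to a low plateau. We will also follow pH, because acidification to 5 can more than double release in ammonium medium. Acidic nitrate medium would need direct measurement.

6. We will divide total phytase activity by the glucose delivered in the corresponding medium and present both feed rates beside the yields.

Two limits will accompany the result. The missing glucose may have reacted with ammonia, and whether yeast can use such products is unknown. Unequal feed rates can also affect expression, so the preferred medium will be confirmed under equal pumped feeds.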